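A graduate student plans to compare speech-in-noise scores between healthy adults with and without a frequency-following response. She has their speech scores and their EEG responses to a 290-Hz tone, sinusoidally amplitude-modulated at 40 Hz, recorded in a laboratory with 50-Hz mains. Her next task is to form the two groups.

**Why could grouping by the 290-Hz peak distort her comparison?** Healthy listeners sometimes respond detectably only at a sideband, the carrier plus or minus the modulation frequency. She would misfile them as nonresponders.

**Which frequencies should she examine?** She should examine 290 and 330 Hz. The lower sideband, 250 Hz, coincides with a mains harmonic.

**How should she assign people?** She should test both frequencies against nearby noise in everyone, at 0.025 each. Passing either makes someone a responder. Only those failing both belong in the "not detected" group.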